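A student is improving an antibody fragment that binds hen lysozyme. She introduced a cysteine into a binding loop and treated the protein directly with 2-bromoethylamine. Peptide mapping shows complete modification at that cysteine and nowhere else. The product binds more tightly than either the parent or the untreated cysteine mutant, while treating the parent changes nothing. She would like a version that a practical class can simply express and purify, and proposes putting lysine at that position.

**Question 1. When should a chemically installed lysine mimic make you doubt that real lysine will work?**

Doubt is warranted when the mimic was made by adding a thiol to dehydroalanine. That intermediate has a planar alpha carbon, so the addition produces a mixture of D and L residues, whereas translation produces only L. An improvement could then depend on the D form or on a loop rearrangement during those reactions. The evidence is limited and neither cause is proven, but such a gain should be assigned to the chemically made protein until a direct comparison shows that it transfers.

**Question 2. Does that concern apply to her fragment?**

It does not. She alkylated cysteine directly, which forms a bond at sulfur and leaves every bond to the alpha carbon intact. The residue was L when it left the ribosome and is still L. Her sample therefore contains no D epimer that the gene would fail to supply, and its backbone never passed through the planar intermediate. The mapping and the treated parent also tie the improvement to the intended site. Aminoethylcysteine resembles lysine in charge and length, so lysine is the sensible next construct.

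**Question 3. What should she do next?**

She should proceed as with any promising point mutation. She changes the cysteine codon to a lysine codon, verifies the construct by sequencing, and expresses and purifies the protein. She then checks its intact mass and confirms by size exclusion that it is monomeric. Finally, she measures lysozyme binding across a concentration series, with the parent and the alkylated fragment as references.

That last measurement is routine confirmation, since replacing sulfur with a methylene group slightly changes geometry and amine basicity. If the affinity is adequate, she can prepare the class stock. She has no reason to investigate epimers or to plan around chemical production.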